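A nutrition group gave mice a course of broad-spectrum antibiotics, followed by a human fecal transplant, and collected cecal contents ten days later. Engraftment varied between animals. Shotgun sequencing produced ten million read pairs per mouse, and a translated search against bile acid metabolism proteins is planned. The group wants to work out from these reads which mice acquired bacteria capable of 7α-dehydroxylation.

For any gene, hits = recognized carrier fragments + matching fragments from other bacteria.

Set carriers to zero, and only the second term remains. It is probably substantial for baiA, baiB, baiCD, baiF and baiH, which belong to large families and can all appear in short bowel stool almost lacking secondary bile acids. Requiring agreement therefore removes little error. We need a gene with a small second term, and baiE appears to qualify.

Recognition depends on resemblance to a reference. Lowering identity thresholds raises both terms by admitting baiE-like genes outside complete operons. Instead, supplement Clostridium scindens with Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25, and include decoy homologs.

Carrier fragments number roughly read pairs × abundance × gene length / genome length. Here, 0.2% abundance gives 10,000,000 × 0.002 × 500 / 3,500,000, or about three, so rare carriers can escape detection.

Hence baiE with baiG or baiI means positive, and none of the three means negative. Otherwise, inspect alignments and follow baiE, since some producers lack those companions. The homolog explanation is inferred, so check calls against cecal bile acids.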